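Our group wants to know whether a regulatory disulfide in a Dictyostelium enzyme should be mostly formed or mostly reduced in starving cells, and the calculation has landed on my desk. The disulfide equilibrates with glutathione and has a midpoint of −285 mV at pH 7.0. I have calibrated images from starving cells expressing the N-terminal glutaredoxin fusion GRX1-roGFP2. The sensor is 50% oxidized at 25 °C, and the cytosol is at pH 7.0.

Half oxidation puts the cytosol at the sensor's midpoint, so everything hangs on that number. I could borrow free roGFP2's −280 mV, but tethering even a catalyst can change disulfide stability. This fusion sits nearer −290 mV, so I will use that.

The enzyme's oxidized fraction is 1/[1 + exp((−285 − E)/12.85)]. With E = −290 mV, I get about 40%. The borrowed value gives 60%, reversing which form predominates.

The shift is not firmly established and the margin is narrow, so I will titrate fused and free sensors together before we commit.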